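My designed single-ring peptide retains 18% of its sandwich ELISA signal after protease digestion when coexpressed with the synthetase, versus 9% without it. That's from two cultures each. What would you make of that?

It could be real but inefficient cyclization, though two cultures each can't establish that. Subtracting the background gives roughly 10% protected peptide, assuming a linear assay and a fully resistant ring. I'd repeat it before redesigning anything.

There are three explanations worth considering:

1. A small fraction is cyclized. This is my best bet if both synthetase cultures clearly exceeded both controls. Try overnight expression at 18 to 20 °C, check that the synthetase is soluble, and raise its level relative to the precursor.

2. Digestion or readout differs between samples. Your 9% background suggests incomplete cleavage or nonspecific signal, either of which could vary twofold. Match peptide and total protein inputs, subtract an empty vector blank, and read dilutions within the linear range, since saturated undigested wells inflate apparent protection.

3. Something other than a ring hinders cleavage. Dehydration near the site or binding to the synthetase could do this. A cysteine-to-alanine mutant coexpressed with the enzyme should retain that protection while losing any due to the ring.

Next, I'd grow four independent colonies each of your construct with synthetase, without it, and the mutant with it, plus a known cyclized control if you have one. Digest with your usual protease amount and three times as much, sampling at the usual time and overnight. Pair each digest with a mock incubation. Ring protection should level off while the negatives fall toward blank, whereas slow cleavage will keep eroding the signal in all samples.

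If the gap holds, purify the peptide for mass spectrometry. Assuming this is a lanthionine ring, dehydration removes 18 Da but cyclization is mass neutral, so reduce with TCEP and treat with N-ethylmaleimide, which adds 125 Da per free cysteine. Dehydrated peptide that resists labeling supports a ring, and fragmentation can confirm it.

If protection stays low, let the masses guide the redesign. Poor dehydration calls for changing the residues flanking the serine or threonine, while dehydration without closure calls for another ring size. Tags beside the ring are part of the substrate too, so if you have FLAG there and your enzyme is ProcM, try the less charged HA tag before either change.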